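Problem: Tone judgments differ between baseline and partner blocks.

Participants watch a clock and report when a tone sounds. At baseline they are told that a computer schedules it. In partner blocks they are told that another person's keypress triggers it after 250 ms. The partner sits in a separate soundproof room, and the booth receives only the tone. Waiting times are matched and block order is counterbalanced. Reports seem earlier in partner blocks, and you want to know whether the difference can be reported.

First check whether participants had two events to choose between. When someone perceives both a press and a tone, they may occasionally report the wrong one. This moves the mean toward the other event by roughly the error rate times the delay, and can pass for perceptual binding. In that case, each person's trials need a false-report mixture fit, compared with null and causal-inference models.

In this setup, the press happens in another room and nothing signals it in the booth. Participants neither make, see nor hear it, so they have no clock reading for it to give by mistake. Both conditions contain one perceptible event, and the standard comparison of means is appropriate.

1. Confirm from the logs that tone onset was recorded in the same way in both conditions, at playback in the booth.

2. Subtract the true clock angle from the reported angle on each trial, wrapping the difference to between −180 and 180 degrees. Divide by 360 and multiply by the rotation period to obtain the error in milliseconds.

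3. Apply your planned exclusions, such as missing answers and playback failures, equally to both conditions.

4. Average the errors for each participant in each condition. Subtract the baseline mean from the partner mean, so that negative values indicate earlier reports.

5. Plot the differences to check that a t test is reasonable. For n participants, calculate t as the mean difference divided by SD/√n, where SD is the standard deviation of the differences, with n − 1 degrees of freedom.

6. Give both condition means, the mean difference and its 95% confidence interval.

If the interval lies below zero, report that tones were judged earlier when attributed to another person's action. If it includes zero, say that the data do not establish a shift, and use its limits to show which sizes remain plausible.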